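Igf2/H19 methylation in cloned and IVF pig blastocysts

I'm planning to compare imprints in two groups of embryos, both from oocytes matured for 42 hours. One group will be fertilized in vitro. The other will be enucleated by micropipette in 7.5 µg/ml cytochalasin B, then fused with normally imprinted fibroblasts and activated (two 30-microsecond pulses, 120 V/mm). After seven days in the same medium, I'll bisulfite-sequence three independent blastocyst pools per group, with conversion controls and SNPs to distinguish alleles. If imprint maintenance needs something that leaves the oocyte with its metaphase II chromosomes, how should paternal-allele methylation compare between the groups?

The paternal H19 control region enters both groups methylated, from sperm in one and from fibroblasts in the other. If enucleation removes something needed to copy that mark, successive replications should dilute it in the clones. A misleading result with clean controls would have to arise somewhere that conversion checks and SNPs cannot see.

One candidate is the micromanipulation, since only the clones are pierced and lose cytoplasm. However, enucleation removes only a small fraction of the oocyte's volume, the membrane reseals quickly, and cytochalasin washes out. Losing roughly a tenth of a dispersed maintenance factor is unlikely to strip an imprint, whereas a factor concentrated on the chromosomes or spindle could be lost almost entirely. Handling is therefore a weak rival explanation.

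Another is sperm remaining on the IVF zona. Their DNA is methylated and carries the paternal SNPs, so it could conceal embryonic methylation loss. To manufacture a group difference, though, the IVF embryos would also have to lose the imprint substantially, and sperm would have to supply much of the recovered paternal DNA. Removing the zona before lysis largely eliminates this possibility.

Finally, the fibroblast could replace the missing factor, since it brings its own maintenance machinery. One somatic cell supplies little compared with an oocyte's stores, however, and several replications precede major genome activation around the four-cell stage. Partial rescue is more plausible than complete rescue.

Under the hypothesis, paternal-allele methylation should be lower in cloned blastocysts than in IVF blastocysts. Clones should yield more partly or wholly unmethylated paternal molecules, while IVF paternal alleles remain largely methylated and maternal alleles remain largely unmethylated in both groups. That result would support the hypothesis, although locating the cause specifically in the removed material would require a comparison such as nuclear transfer into oocytes that retain their chromosomes.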